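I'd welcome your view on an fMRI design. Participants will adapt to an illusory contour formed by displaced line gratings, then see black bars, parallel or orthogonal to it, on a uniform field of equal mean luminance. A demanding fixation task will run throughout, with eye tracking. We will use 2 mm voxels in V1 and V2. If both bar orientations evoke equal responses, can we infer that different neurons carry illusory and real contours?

Wandering gaze or attention is the usual objection, but your fixation task and tracking address it.

My concern is that the whole display changes when you meant to change only the target. Perceptual adaptation can weaken across such a transition, possibly because it is conditional on the surrounding pattern. Your adaptor is full of gratings and your probe has none. If the BOLD signal follows perception, the orientation difference will be understated, and shared neurons could pass for separate ones.

Behaviourally, the tilt aftereffect depends partly on how alike the backgrounds are, and a luminance-matched blank can hide illusory-to-bar transfer. That may not hold for BOLD, so check both. Embed the bars in lines with the inducers' orientation, width, spacing and luminance, undisplaced and midway between the original positions. Include the blank field and short orthogonal lines as equal-luminance comparisons. First measure tilt aftereffects outside the scanner, then scan each background with and without adaptation, since the lines evoke responses themselves. If the blank is hiding transfer, orientation-selective adaptation should be strongest with the inducer-like lines.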